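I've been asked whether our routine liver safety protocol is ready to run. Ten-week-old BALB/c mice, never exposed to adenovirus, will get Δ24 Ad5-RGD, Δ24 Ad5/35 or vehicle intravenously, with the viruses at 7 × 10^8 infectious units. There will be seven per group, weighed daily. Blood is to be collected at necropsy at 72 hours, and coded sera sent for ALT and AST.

The obvious worry is neutralising antibody blunting the dose, but these animals have never met the virus.

What bothers me is that a single sample has to speak for three days. A marker that rises and clears leaves a recovered animal looking just like one that was never hurt.

Our necropsy falls when injury linked to viral gene expression should show. But Kupffer cells, the liver's macrophages, can die soon after injection, probably from the capsids themselves. The accompanying enzyme rise can be gone by 72 hours, and even the cell numbers can recover. I could end up reporting no toxicity for a vector that had removed over half of them.

So it isn't ready. I'll add a 12-hour bleed for all groups, vehicle included, and request LDH as a rough indicator of Kupffer cell death. The 72-hour sample stays, because late injury can be severe and neither time is sufficient alone. Findings differ between labs, and twelve hours isn't a proven peak, so I'll check our vectors against vehicle at 6, 12, 24, 48 and 72 hours before fixing the two times.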